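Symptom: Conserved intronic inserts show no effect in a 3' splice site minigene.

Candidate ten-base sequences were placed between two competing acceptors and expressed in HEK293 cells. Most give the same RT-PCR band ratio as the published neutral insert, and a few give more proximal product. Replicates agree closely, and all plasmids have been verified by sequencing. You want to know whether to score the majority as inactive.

Likely cause: This pattern arises when the reference itself suppresses the intron-proximal site. An insert chosen to avoid exonic enhancers and silencers can still carry a short intronic element. True suppressors then match it, and inert sequences appear to enhance proximal splicing. Extra replicates cannot remove this offset.

Remedy: Check the reference and its junctions against whole families of conserved intronic motifs as well as the exonic lists. Do likewise for six to nine unrelated inserts of equal length, and transfect each in triplicate. One replacement is insufficient, because some inserts alter splicing with no recognizable motif.

Calculate distal / (distal + proximal). Reclassify and report controls that both contain a motif and shift accordingly, leaving unexplained outliers in view. Rescore candidates against the mean and spread of the others, then against the most suppressive of them.

Meanwhile, record matching candidates as "indistinguishable from the reference, activity unresolved." Evidence on how often controls misbehave is limited, and effects depend on context, so run the original reference beside the panel to confirm the diagnosis.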